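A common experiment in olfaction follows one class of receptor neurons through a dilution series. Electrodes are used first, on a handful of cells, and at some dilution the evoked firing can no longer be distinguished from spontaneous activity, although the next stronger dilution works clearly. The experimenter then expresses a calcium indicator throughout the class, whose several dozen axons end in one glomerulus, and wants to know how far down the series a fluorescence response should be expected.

Count the converging axons before predicting silence. Imaging pools all N in every trial, giving a detectability of at most d′ = Δr√N/σ, where Δr is a rate increase compatible with the recordings and σ is one cell's trial-to-trial standard deviation. Dozens of axons can outweigh optical noise and reveal what averaged electrode recordings miss. Expect a small signal just below the electrode threshold, and test the whole glomerulus against solvent, since direct evidence is limited. When comparing treatments, also obtain spike dose-response curves, because terminal calcium can change independently of firing.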